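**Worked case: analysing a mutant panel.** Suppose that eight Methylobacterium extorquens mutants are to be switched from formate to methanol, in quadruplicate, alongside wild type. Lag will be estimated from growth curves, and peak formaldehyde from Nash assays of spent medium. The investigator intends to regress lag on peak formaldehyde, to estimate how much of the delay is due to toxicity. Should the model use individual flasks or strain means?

Begin with the predictor, which is measured outside the cell but stands for a condition within. Such a proxy combines two properties, the size of a pool and the readiness with which it is lost. Either might delay growth, one through damage and the other through wasted nutrients. A tight correlation therefore cannot validate the proxy.

In this panel, mutants that lose formaldehyde easily could fall on the same line as those that accumulate it. Either model would then attribute too much of the delay to toxicity. Indeed, a mutant can lag and release several times the wild-type amount while remaining viable, with an ordinary concentration inside.

The analysis needs a directly measured internal pool. Inoculate at about OD600 0.2, and harvest 5 mL every two to three hours, with a viable count each time. Bead-beat the drained pellets and assay the cleared lysates with Purpald. Internal concentration is lysate concentration × resuspension volume ÷ total cell volume. Then compare strain means, using the flasks to estimate error, and treat as probably poisoned only those mutants with both a raised internal peak and falling viability.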